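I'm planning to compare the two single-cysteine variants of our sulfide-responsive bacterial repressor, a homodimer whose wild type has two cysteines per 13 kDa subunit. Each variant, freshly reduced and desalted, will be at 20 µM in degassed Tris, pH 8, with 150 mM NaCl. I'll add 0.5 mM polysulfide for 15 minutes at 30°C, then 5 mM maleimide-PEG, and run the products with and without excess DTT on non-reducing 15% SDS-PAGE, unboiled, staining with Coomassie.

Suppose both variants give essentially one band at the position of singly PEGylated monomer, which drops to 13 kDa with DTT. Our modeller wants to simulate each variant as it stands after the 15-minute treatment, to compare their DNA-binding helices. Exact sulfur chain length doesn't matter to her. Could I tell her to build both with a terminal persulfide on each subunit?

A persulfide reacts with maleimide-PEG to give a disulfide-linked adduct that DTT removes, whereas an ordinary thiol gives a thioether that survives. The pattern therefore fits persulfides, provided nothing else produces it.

What else could end up as that adduct? Working backwards, it needs only a reducible sulfur linkage between cysteine and PEG. A longer terminal chain would supply one, which the modeller can accept. So might a sulfur chain shared between the two subunits, if it came apart while the label was present. That alternative matters to her, because a covalent tether could shift the DNA-binding helices. Since every planned sample receives maleimide-PEG, the two starting structures could leave identical evidence.

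Whether such a bridge really comes apart could not be predicted from the protocol. There is experimental evidence, though limited, that polysulfide-linked subunits can separate during this labelling, so completely that no dimer remains, even though ordinary disulfide dimers survive it. The extent of crosslinking can also differ between cysteine positions, so matching labelled lanes need not mean matching structures.

She should not be told to build persulfides yet. Set aside part of each reaction after the 15-minute treatment, leave it unlabelled, and run it unboiled on the same non-reducing gel, next to reduced protein that received no polysulfide. The share of stain at 26 kDa rather than 13 kDa estimates the crosslinked fraction. For each variant, she can then model that fraction with a bridge and the monomeric fraction with terminal persulfides.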